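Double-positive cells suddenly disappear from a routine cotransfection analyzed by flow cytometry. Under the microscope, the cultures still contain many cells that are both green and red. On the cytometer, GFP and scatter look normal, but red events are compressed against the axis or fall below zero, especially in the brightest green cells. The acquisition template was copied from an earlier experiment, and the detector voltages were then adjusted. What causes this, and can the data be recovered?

This is almost certainly overcompensation. The copied template carried a compensation matrix calculated at the old voltages, and it now subtracts too much GFP signal from the red channel. The subtraction scales with GFP intensity, so the brightest green cells are pushed furthest below zero. Lowering the green voltage or raising the red one would ordinarily cause undercompensation, so the likely change was a higher green voltage, a lower red voltage or both.

To confirm it, turn compensation off and view the data on biexponential axes. The red signal should reappear. With the old matrix applied, a GFP-only sample will bend downward as green intensity increases, whereas correct compensation gives it the same median red signal as untransfected cells. A symmetrical spread around zero is normal.

The data are very likely recoverable, because most digital cytometers save uncompensated values and store the matrix separately. Calculate a new matrix from untransfected, GFP-only and red-only controls acquired at the new voltages, apply it to the original files and redraw the gates. If you lack those controls, run them now on the same instrument with the settings recorded in the files, after checking that its bead QC is comparable. Use the same fluorescent proteins, at least as bright as in the samples. Adjusting the matrix by eye gives only a provisional result, particularly in a cotransfection, where true green and red expression are correlated.

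If red remains weak with compensation off, the red voltage was probably too low, or the wrong detector or laser was selected. A red-only control will show this. Signal that was never resolved from background or that saturated the detector cannot be restored, and files saved with compensation permanently applied may also be unusable. In those cases, rerun the remaining cultures while they are still expressing.

In future, clear the inherited matrix when copying a template, set the voltages first and then record fresh compensation controls.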